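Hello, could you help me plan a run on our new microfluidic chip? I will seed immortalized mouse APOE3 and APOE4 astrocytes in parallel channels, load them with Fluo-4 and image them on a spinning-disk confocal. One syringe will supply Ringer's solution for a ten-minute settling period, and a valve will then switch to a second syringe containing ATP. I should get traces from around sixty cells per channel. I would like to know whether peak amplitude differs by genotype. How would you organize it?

The most important change is to fill both syringes with medium containing 10% fetal bovine serum (FBS). Ten minutes of Ringer's would erase the difference you want to measure. These APOE3 cells need serum lipoproteins to keep their ATP peaks low, and 2-5 minutes without them is enough to bring the peaks up to APOE4 height. Since APOE4 peaks are unaffected, the parallel channels would look alike. With serum flowing, expect APOE4 peaks to be around 2.5 times as high.

1. Prepare DMEM with 10% complete FBS, conventionally phenol-red-free and at pH 7.4. A cleaner-looking option such as B27 will not do, because it also lets APOE3 peaks rise.
2. Put this medium in the first syringe, and use it to make 100 µM ATP for the second. Prime the valve and all tubing with the appropriate solution. The channels hold so little that leftover Ringer's could replace their entire contents.
3. After loading the dye, wash the channels two or three times with the serum medium. Leave the cells in it for de-esterification, for which 20-30 minutes is customary.
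4. Run your settling period in the same medium, record a baseline and switch to ATP at an unchanged flow rate.
5. Measure each cell's peak rise above rest, normalize it to resting fluorescence and average within each channel. Repeat with chips seeded from separate passages.
6. Use sister chips to examine lipid withdrawal. Perfuse Ringer's, or medium with lipoprotein-deficient serum, for 2-5 minutes before recording, and give ATP in that same solution. Start the clock when the new solution reaches the cells.
7. On some of those chips, restore complete serum for five minutes before giving ATP in serum medium. APOE3 peaks will fall again, which gives you a reversal control.

Keep the Ringer's for the withdrawal chips, and run your main genotype comparison with FBS in both syringes.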